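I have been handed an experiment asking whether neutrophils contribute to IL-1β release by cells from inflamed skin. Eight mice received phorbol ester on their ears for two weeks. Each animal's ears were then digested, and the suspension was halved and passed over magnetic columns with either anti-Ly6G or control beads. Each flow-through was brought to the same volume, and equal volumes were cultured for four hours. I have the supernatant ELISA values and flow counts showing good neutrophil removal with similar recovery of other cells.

I should run the ordinary paired comparison of depleted and mock-depleted halves. For each mouse, I will take the log of the depleted-to-control IL-1β ratio, average those eight values, and back-transform the mean and its 95% t interval.

Anti-Ly6G alongside an inflammatory readout did make me think about monocytes. When living mice are dosed repeatedly, particularly with murinized 1A8, monocytes can build up in blood and skin even as neutrophils vanish. They might then conceal an effect or produce one, and a rise calls for repeating the work with a regimen shown to leave them steady.

Here, though, the antibody first met the cells after the ears had been digested. A tube has no marrow or circulation to supply more monocytes, and both halves began with the same infiltrate. Plating equal volumes also means that the remaining cells were not concentrated to make up the missing number. Their recovery was similar, which covers nonspecific loss on the column.

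No second regimen is needed. Lower release from the depleted halves will support a neutrophil contribution in these cultures.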